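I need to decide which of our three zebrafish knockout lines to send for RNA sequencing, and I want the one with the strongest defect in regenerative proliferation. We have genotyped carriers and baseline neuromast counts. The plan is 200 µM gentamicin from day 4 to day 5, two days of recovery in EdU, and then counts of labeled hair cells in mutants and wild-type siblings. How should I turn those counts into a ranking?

Most people would divide each mutant's count by the wild-type count and pick the lowest ratio. With your schedule, that could rank little more than ordinary growth. Many regenerating precursors probably copy their DNA before day 5, so even wild types may show no injury-induced labeling.

Move the EdU forward. Give 500 µM with the gentamicin for all 24 hours, then chase for 48 hours in plain medium. Include EdU-only siblings of every genotype. Support for this change is a qualitative observation plus known kinetics, so run some wild types on your original schedule as a check.

Rank nothing until treated wild types clearly exceed untreated ones. Then average matched neuromasts per larva, calculate treated minus untreated labeling for each genotype, and compare each mutant's increase with that of its wild-type siblings.

Also fix larvae at washout to calculate net hair cell gain, and consult your baseline counts, since small neuromasts tend to regenerate small. Before paying for sequencing, compare one-day and two-day chases and stain for cleaved caspase-3. A deficit that deepens with time may reflect poor survival.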